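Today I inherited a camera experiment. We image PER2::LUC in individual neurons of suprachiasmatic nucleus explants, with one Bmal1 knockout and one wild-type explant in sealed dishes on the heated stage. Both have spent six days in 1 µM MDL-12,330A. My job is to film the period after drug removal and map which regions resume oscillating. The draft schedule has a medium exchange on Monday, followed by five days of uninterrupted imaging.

A map from that movie would probably show the knockout as permanently silenced everywhere. After days in this inhibitor, wild-type explants resume immediately, whereas knockouts usually need a second medium change, and a camera does not alter that. I will keep Monday's exchange and the five days of imaging, then give both dishes fresh drug-free medium again, realign the fields, and film for at least another week before mapping. Support for this is limited and the best spacing is unknown, so I will score the two movies separately to check it.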